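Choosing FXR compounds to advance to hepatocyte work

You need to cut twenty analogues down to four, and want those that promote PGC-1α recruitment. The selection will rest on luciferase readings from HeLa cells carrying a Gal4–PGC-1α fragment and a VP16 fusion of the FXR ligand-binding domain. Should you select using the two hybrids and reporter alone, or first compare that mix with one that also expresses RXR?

Light is produced when FXR brings VP16 to the coactivator fragment that Gal4 holds on the reporter. Although FXR need not bind DNA here, this pairing in HeLa cells gives no apparent response even to obeticholic acid unless RXR is added. A shortlist drawn from the simpler mix could therefore discard your best compounds.

Take the second option. For each well of a 96-well plate, use 5 ng of each hybrid plasmid and 50 ng of pG5luc, with either unfused RXR plasmid or the same mass of empty vector. Try 5 ng of RXR as a first guess, then titrate to the lowest dose that works.

Treat both mixes on the same plate with vehicle, obeticholic acid and a weaker agonist. Add wells containing RXR and empty VP16 to reveal any signal that does not require FXR. Inspect the vehicle readings too, since a shifted baseline alters fold induction.

Once RXR brings out an FXR-dependent response, hold its dose constant for all twenty analogues and choose your four by their recruitment in the presence of RXR.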